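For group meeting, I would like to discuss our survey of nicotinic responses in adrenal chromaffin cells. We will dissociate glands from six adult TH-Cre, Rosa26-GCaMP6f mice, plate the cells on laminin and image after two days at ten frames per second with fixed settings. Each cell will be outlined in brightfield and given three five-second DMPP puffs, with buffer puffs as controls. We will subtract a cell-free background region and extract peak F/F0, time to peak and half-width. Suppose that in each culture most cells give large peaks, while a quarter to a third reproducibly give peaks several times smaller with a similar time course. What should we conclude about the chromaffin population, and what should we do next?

It is tempting to see two chromaffin types here, especially as a quarter to a third is about the share we might expect for noradrenaline cells. But we would have to be sure that the weak responders are chromaffin cells, and that their small ratios mean small calcium rises.

Uneven puff delivery seems unlikely to give the same split in six cultures, and buffer puffs cover mechanical responses. Desensitization should show as a decline over the three applications. Differences in GCaMP expression should cancel in F/F0, provided the baseline light actually comes from GCaMP.

That last condition is doubtful. Dissociating glands puts cortical cells on the laminin too, and outlining in brightfield bypasses the selectivity of TH-Cre. Lipid-rich cortical cells are autofluorescent, and subtracting a cell-free region leaves that light in F0. Alone, such a cell should give a flat trace, but with a chromaffin cell tucked against it, or scattered light from a bright neighbour, it could give a miniature response with the same time course. A true chromaffin cell with little GCaMP would be similarly compressed by its own autofluorescence, and one with raised resting calcium would also have an inflated denominator. Any of these could recur in every culture. We cannot tell which is likeliest, though unchanged kinetics fit a scaling artefact at least as well as a receptor difference.

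For now, we should conclude only that the optical responses fall into two groups. In the next cultures, we will end each recording with high potassium followed by ionomycin, then fix and stain the same fields for TH and PNMT. If the weak cells lack TH, or their ionomycin responses are proportionately small, we have a problem of identity or measurement. If they are TH-positive with a normal fluorescence range, the difference is probably real, with potassium showing whether it is specific to nicotinic stimulation and PNMT whether it follows cell type.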